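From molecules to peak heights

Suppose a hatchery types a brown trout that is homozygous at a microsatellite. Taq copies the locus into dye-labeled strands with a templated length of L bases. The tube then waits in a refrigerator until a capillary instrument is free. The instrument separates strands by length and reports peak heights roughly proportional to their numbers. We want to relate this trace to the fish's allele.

Normal A-tailing gives the scored length, N = L + 1. Taq survives cycling and, in susceptible assays, adds another base even while chilled. Each strand gained at N+1 is lost from N, so the summed heights represent the original pool. Therefore:

Converted fraction = H(N+1)/[H(N) + H(N+1)].

As this approaches one, the trace shows a single wrong peak, so an immediate run is needed to locate N. Adding more Taq to improve tailing only speeds conversion. To hold the fraction still, stop the enzyme directly after cycling with −20°C storage, three volumes of formamide, or about 3 mM EDTA.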